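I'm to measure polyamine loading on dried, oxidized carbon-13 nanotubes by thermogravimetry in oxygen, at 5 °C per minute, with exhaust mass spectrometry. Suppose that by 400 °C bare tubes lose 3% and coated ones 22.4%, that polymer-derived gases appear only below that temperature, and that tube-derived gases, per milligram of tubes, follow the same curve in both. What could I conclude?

I'd be assigning a bulk loss to one substance, which overcounts when there is an unmeasured contributor. Scoring rehydration as drink minus urine similarly counts stool water as retained.

Ordinary polyamine-coated tubes probably burn early with their coating, inflating the polymer figure up to about threefold and making nitrogen analysis necessary. But that requires coated tubes to shed more than the blank predicts. My exhaust record would show that they don't, and that the polymer has finished burning by 400 °C.

With the steps separate in the coated material itself, the usual correction holds. I'd calculate (22.4 − 3)/(100 − 3) and report 20% polymer and 80% tubes.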